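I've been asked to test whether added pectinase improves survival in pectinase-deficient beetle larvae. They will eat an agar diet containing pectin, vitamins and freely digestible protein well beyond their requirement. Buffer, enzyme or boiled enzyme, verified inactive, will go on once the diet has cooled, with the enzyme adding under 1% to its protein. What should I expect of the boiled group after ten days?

The obvious fear is that hot agar will ruin the active enzyme, but I'll be dosing cold diet.

I pause longer over adding a substance that the buffer group never gets, since mere material can have effects that pass for specific ones. In yeast with disturbed lipid synthesis, even harmless fluorescent protein can turn toxic when loaded onto membranes. Likewise, on leaves, boiled enzyme can partly rescue larvae like mine, probably by feeding them.

But that requires a shortage of protein they can reach. Leaf protein is shut inside cell walls, whereas this diet offers a surplus with no walls to open. Another fraction of a percent has no shortage to relieve.

I therefore expect boiled enzyme to give about the same survival as buffer. I'll run the three groups as proposed, size them for the smallest enzyme benefit worth finding, and read an advantage over both controls as catalysis.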